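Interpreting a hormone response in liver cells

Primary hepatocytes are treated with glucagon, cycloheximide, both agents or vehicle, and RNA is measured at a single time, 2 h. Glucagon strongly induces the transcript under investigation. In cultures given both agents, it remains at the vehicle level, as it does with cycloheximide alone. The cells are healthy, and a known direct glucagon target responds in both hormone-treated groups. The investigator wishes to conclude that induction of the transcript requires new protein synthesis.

A single late harvest is troublesome when induction appears to survive cycloheximide. The drug activates stress kinases and prevents feedback repressors from being made, which is thought to let some RNAs recover from an early deficit. A protein-dependent transcript can then pass for an immediate early one, and only sampling near its first rise separates them.

In these hepatocytes, however, induction is abolished. No recovery has occurred to disguise the inhibition, and the standard analysis applies.

Begin by reviewing the treatments. A usual starting protocol adds 20 μM cycloheximide 10 minutes before the hormone, and the inhibitor control should have the same total exposure. The healthy cells and the responsive direct target argue against a general failure of signaling or transcription.

Next, establish that the hormone's effect is statistically significant, and express abundance on a linear scale. With U for vehicle, S for glucagon, C for cycloheximide and B for both, calculate:

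Fractional inhibition = 1 − (B − U)/(S − U)

Because B is approximately U, the result is close to 1. Then calculate the version that assumes an additive contribution from the inhibitor:

Adjusted inhibition = 1 − (B − C)/(S − U)

A change of class between the two would need flagging. Here C is also approximately U, and both indicate essentially complete inhibition.

Last, assign the class. The customary criterion for a clear second phase transcript is inhibition greater than 80% with no effect of cycloheximide alone. Early inhibition of 20–80% earns only a probable assignment, while an immediate early call requires less than 20% from the beginning of induction. These boundaries are practical conventions, but this transcript lies well within the first category.

The investigator should report it as clear second phase, stating the cell type, stimulus and harvest time. The experiment does not identify the protein required, but an earlier harvest is unnecessary for concluding that the 2 h response depends on translation.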